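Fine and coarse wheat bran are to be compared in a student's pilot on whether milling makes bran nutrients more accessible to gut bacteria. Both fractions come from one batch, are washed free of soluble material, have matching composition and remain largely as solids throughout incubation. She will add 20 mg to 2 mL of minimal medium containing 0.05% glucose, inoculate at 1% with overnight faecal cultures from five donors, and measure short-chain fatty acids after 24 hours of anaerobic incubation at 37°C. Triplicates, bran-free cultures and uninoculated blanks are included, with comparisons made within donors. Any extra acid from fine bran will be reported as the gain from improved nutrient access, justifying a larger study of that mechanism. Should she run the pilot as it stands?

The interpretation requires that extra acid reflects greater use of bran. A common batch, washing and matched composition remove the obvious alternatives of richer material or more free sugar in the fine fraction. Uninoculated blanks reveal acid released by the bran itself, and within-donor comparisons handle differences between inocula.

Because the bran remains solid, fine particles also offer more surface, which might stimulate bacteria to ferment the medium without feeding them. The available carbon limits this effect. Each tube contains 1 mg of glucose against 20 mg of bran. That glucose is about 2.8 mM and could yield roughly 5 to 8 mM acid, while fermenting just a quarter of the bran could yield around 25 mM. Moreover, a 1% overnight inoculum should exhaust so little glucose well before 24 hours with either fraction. Yet glucose is not the only carbon on which a surface effect could act. Once bran sugars are released, the community divides them among cells, lactate and the measured acids. Could extra surface alter that division with no improvement in access? Nothing in her design would show it, because every tube with more surface also has more exposed bran. She intends to credit any excess to access, so even a small effect matters.

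The carbon arithmetic cannot say whether this happens. It is only from experiment, on limited evidence, that non-nutritive particles appear sometimes to increase acid output a little, with smaller particles doing more. Results vary between laboratories and the mechanism is unsettled, which makes it a risk to measure.

I would not run the pilot unchanged. For each donor, she should include fine and coarse washed glass beads over a range of masses, with particle-free partners, all given the same glucose supply at a level producing acid comparable to the bran cultures. If fine beads also outperform coarse ones at comparable surface areas, part of the bran difference may be physical. A bran advantage clearly beyond that would support the larger study.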